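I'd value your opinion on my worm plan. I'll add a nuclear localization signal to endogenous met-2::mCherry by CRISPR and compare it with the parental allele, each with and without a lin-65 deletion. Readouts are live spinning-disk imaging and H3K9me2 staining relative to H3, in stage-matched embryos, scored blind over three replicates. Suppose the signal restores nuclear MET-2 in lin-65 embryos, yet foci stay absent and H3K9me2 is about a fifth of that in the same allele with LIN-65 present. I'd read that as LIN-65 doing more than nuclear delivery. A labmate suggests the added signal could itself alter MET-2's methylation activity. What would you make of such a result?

Your labmate's idea is possible in principle, so let me see whether it could produce this result. The fivefold drop is measured between embryos carrying the same NLS-tagged protein, with and without LIN-65. If the signal made MET-2 a weaker or stronger enzyme, both sides would carry that change, and it would not create the gap. The signal would have to impair MET-2 severely only when LIN-65 is missing, which is a lot to ask of a short basic peptide, and would still imply that LIN-65 supports the protein in some way beyond import.

You also measure the signal's own effect, by comparing the NLS and parental alleles with LIN-65 present. Any substantial change in H3K9me2 or foci would show up there. Stage matching and normalising to H3 take care of the main differences in staining between embryos.

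So I would read it as you do. Restoring MET-2 to the nucleus is not sufficient for foci or normal H3K9me2, and LIN-65 contributes something beyond nuclear delivery.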